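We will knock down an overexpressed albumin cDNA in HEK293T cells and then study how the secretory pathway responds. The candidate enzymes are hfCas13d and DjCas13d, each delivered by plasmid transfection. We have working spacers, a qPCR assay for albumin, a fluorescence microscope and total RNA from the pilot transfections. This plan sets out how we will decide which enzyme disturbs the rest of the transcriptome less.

The primary endpoint will be guide-dependent loss of untargeted mCherry. Ribosomal RNA traces will neither rank nor exclude a candidate, because DjCas13d can dysregulate hundreds of genes with rRNA intact, while the usually cleaner hfCas13d sometimes fragments it.

Both enzymes will share one mCherry backbone and matching spacers, each with its own direct repeat. We will transfect four wells per enzyme with the albumin guide and four with a non-targeting guide, then measure knockdown and fixed-exposure fluorescence at 48 hours.

Retention is background-subtracted mCherry with the albumin guide divided by that with the same enzyme's non-targeting guide. At comparable knockdown, we will select the retention nearest one, testing the enzyme-by-guide interaction by two-way ANOVA.

We will blot a shared tag in non-targeting wells. Unless the worse enzyme is less abundant, we will titrate it down with filler DNA and repeat. Evidence for this endpoint covers few targets and cell lines, so a close result will go to triplicate RNA-seq against each enzyme's own control.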